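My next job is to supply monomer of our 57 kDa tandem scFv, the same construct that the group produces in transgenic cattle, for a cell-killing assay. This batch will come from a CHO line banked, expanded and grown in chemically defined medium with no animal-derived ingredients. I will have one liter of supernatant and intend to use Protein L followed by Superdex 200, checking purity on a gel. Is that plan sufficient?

I should go ahead with Protein L and Superdex 200 as planned. These two columns suit this batch.

I did stop to think, because the construct needs more work when it comes from cattle plasma. There, the Protein L eluate contains bovine IgG, albumin–product complexes and bovine kappa chain, although the resin is listed as not binding bovine immunoglobulin. For plasma, I would pass the eluate over Protein G and keep the flow-through to remove most IgG, then reduce albumin by size exclusion. I would still expect a kappa species, around 50 kDa on nonreducing gels, in the monomer.

All of those contaminants come from the animal. My cells meet no bovine material from the bank through to harvest, so there is no bovine IgG to carry over. Protein G would add handling with nothing to remove, and even a small pilot would serve no purpose.

I'll start by spinning out the cells and filtering the supernatant to protect the column. I'll equilibrate Protein L in phosphate-buffered saline, load, and wash until the absorbance returns to baseline. I'll save the unbound material until I know the product has been captured.

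I'll elute with acid into tubes containing neutralizing buffer, which keeps the time at low pH short. Then I'll pool the product fractions, exchange into phosphate-buffered saline at pH 7.2 and concentrate to a suitable loading volume.

Superdex 200 comes next, to separate monomer from aggregates. I'll run the fractions on reducing and nonreducing gels, as I would for any recombinant protein, and pool those containing intact monomer. Finally, I'll sterile-filter the pool, measure its concentration and divide it into aliquots for the assay, which will include antigen-positive and antigen-negative target cells.

I'll book the two columns and take the Protein L eluate straight on to size exclusion.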